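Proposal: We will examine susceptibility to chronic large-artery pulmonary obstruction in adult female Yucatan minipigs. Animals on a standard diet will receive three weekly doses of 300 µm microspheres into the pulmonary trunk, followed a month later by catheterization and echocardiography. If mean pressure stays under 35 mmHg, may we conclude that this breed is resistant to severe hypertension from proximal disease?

Review: The place of injection is being treated as the place of action. Yet a particle released into a wide channel keeps moving until the channel becomes narrow enough to catch it.

Spheres of this diameter will leave the trunk at once and lodge in small peripheral arteries. In young pigs, that approach usually undershoots. A modest pressure could thus be credited to the breed when the animals had never experienced proximal obstruction at all.

A fairer challenge would be long silk, which in young males of 25–30 kg blocks main and lobar arteries without beads, clot or drugs, probably by tangling. Those animals reach about 50 mmHg four weeks after treatment ends. Whether adult female minipigs respond alike is unknown, so I request a pilot. Use size 0 silk in 15 cm strands, delivering one per saline flush. Treat one side a week in the order left, right, left, and preserve the right cranial lobe. Take 15–30 strands per session as a guide only, with pressure and cardiac output deciding when to stop. Require angiographic proof of proximal plugs at four weeks before interpreting any low pressure.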